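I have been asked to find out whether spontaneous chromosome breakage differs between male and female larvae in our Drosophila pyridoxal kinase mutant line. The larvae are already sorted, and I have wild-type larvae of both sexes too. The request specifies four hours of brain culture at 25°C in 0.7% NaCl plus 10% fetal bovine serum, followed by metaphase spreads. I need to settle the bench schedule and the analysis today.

My first question is whether colchicine will arrest all four groups properly. With this mutant, that becomes doubtful after incubation in 1% glucose, when something like 40% of mitotic cells hold on to their spindles. In that setting I would include 1.7 mM tyrosine in every dish from the beginning. My medium is just saline and serum, however. Mutant brains without added sugar lose their spindles as wild-type brains do, so I will use the standard arrest and leave tyrosine out.

First, I will dissect at least eight brains for each combination of sex and genotype. Each group will go into its own dish with 2 mL of the specified medium at 25°C. I will stagger the starts so that no dish has to wait at the fixation step.

Second, at 2.5 hours I will add colchicine to 10 µM in the same dishes and leave them for the remaining 90 minutes.

Third, I will give the hypotonic treatment, then fix, squash and stain the brains. Each brain gets its own coded slide so that I can keep the animals separate in the analysis.

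Fourth, I will aim for 800 metaphases per group. I will watch for anaphases as I always do, since they would reveal a failed arrest, perhaps from a bad colchicine stock.

Fifth, I will calculate 100 × aberrations / metaphases for each brain. If shattered chromosomes make individual breaks uncountable, I will switch to the percentage of cells with aberrations for every group.

Finally, I will compare males with females within each genotype, treating brains as the replicates. I expect the mutants to show a handful of aberrations per 100 cells and the wild type to show very few. I will report the sex difference with its confidence interval.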